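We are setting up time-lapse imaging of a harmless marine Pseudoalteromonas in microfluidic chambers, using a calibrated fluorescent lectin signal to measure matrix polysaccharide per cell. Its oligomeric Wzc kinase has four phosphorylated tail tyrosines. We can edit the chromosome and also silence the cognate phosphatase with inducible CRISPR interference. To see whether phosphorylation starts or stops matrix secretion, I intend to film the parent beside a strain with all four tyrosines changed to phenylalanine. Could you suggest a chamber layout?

Use four chamber groups, all with intact tails: parent and Walker A lysine-to-alanine kinase, each with and without phosphatase silencing. Phenylalanine removes hydroxyls that can tether neighboring subunits, so your proposed strain might behave as though phosphorylated and invert your conclusion.

Verify knockdown, kinase abundance and phosphotyrosine in parallel cultures. Faster matrix accumulation with dead kinase, together with slower accumulation after silencing alone, indicates inhibition by phosphorylation. Opposite shifts indicate stimulation. Silencing should leave the dead-kinase strain unchanged if the phosphatase opposes this kinase. Film tail mutants later, judging them against that strain.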